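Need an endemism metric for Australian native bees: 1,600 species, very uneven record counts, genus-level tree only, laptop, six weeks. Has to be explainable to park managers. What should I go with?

Go with weighted endemism at species level. Each species is weighted by the inverse of its range size, and you add up the weights in each cell. Managers can read a high score as "this place holds many bees with small known ranges." It runs in minutes in Biodiverse or the R package phyloregion.

Use cleaned Atlas of Living Australia records, with names checked against the Australian Faunal Directory, on a 50 km Australian Albers grid. Repeat at 100 km to see which hotspots hold. Allow about three of your six weeks for cleaning.

Uneven recording is the main risk, because undercollected bees look like narrow endemics. Damp their weights in R with 1/(A + c), where A is range area. Start with c = 60,000 km² (24 of your 50 km cells). That is only a rule of thumb, so try values from 0 to 120,000 km² and keep the smallest that fades specks at collecting sites while known small centres persist.

As checks, rerun without species known from fewer than three localities, and compare scores with 999 shuffles of species names among records, which preserves each cell's sampling effort. Grey out cells with fewer than roughly 20 records so they read as poorly surveyed.

Corrected weighted endemism, which divides by richness, is better if managers want distinctive but species-poor places, though it is unstable in sparsely sampled cells. Phylogenetic endemism is worthwhile only as a genus-level supplement on old lineages, since your tree cannot resolve large genera such as Lasioglossum.

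Give each park a list of the species driving its score, as that is what managers can act on.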